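Deleting a component reveals its job only if nothing else takes that job over.

Mouse nerves need two ion channels to secrete a peptide in response to 10 mM lidocaine. Triple the concentration and an independent pathway, drawing partly on stored calcium, makes even nerves without those channels secrete.

A fragment of the protein Alix attaches to the protein Gag at two sites. Destroy one attachment and the pair still purify together, so the damage shows only when each site is tested separately.

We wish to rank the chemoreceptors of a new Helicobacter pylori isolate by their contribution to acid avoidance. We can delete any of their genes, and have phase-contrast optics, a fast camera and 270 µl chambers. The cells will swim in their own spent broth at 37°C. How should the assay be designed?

Several inputs here feed one visible behaviour. Like secretion or co-purification, escape can persist through whichever input remains, so single deletions could rank a major sensor last.

The lidocaine case also warns that dose determines what is measured, although the error here runs the other way. A pipetted bolus can acidify all the broth, and, probably as a result, a mutant that flees gradients well may form no band. Neither complementation nor buffering away the response uncovers that false lead.

Use a microinjection needle containing 25–100 mM HCl, flowing at about 0.4 picolitres per minute, to sustain a gradient without changing bulk pH. Film at 30 frames per second, from five seconds before insertion to thirty afterwards, and normalise swimmer counts to their starting value. Compare three movies or more for each single and combined deletion before ranking any receptor.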